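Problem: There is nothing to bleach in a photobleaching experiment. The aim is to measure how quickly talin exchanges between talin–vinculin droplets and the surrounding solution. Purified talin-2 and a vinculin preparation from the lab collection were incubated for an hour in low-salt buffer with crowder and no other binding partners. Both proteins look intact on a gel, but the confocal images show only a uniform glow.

Remedy: Read the vinculin plasmid's sequence before raising the crowder concentration. Under these conditions, you need full-length protein carrying N773A, E775A, K944Q, R945Q and K1061Q, numbered as in human vinculin. Together these release both head–tail contacts, letting vinculin engage closed talin and build a network. A stock labelled "active" may carry only N773A/E775A, which leaves one contact holding and yields essentially no droplets. Wild-type protein and the isolated talin-binding D1 domain also fail. Remake the mixture with the fivefold mutant, confirm that droplets form and fuse, and then measure exchange.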